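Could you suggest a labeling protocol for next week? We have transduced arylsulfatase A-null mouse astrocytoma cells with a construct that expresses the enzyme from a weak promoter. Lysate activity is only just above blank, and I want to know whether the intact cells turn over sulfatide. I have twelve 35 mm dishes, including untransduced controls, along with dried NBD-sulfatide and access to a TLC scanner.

Treat the sulfatide as though you were transfecting DNA, since both are negatively charged. Take up 5 nmol in 1.5 µL methanol, combine with 1.5 µL FuGENE HD, and add that to one dish. The customary BSA complex gives only about a quarter to a third of the loading, which could hide weak activity. Evidence for that margin is limited, so include a BSA dish. Label for 6 hours, rinse, and give fresh medium for 18 hours. Then extract that medium on C18 for TLC, because most fluorescent breakdown products end up outside the cells.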